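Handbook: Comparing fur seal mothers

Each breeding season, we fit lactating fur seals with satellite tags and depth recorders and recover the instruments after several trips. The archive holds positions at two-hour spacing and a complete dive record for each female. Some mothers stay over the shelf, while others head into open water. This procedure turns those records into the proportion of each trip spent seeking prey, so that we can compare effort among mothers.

Compare two pooled hidden Markov models before ranking anyone. With only one search state, a mother who sweeps loosely around patches can be scored as travelling. The shortfall may be negligible in one female and large in another, so it cannot be corrected with a shared factor.

1. Assign non-diving intervals and location gaps over six hours to separate known states. A workable non-diving threshold is less than half the maximum possible diving time. This keeps surface rest and interpolation from shaping the movement states.
2. Fit models with two and three movement states to all females together, using gamma step lengths and wrapped Cauchy angles centred on zero. Separate two-state fits would be harder to compare and would still allow each female just one search scale.
3. Run about 25 plausible random initialisations of each, because fits can settle on local optima. Convergence and distinct means do not establish that two states suffice.
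4. Name the three states by rising step length and directional persistence. Focused search should turn almost randomly, broad search should meander, and transit should hold a course.
5. Plot the distributions and both decoded versions of every trip. Heavy step overlap and winding stretches labelled transit suggest a missing state. Accept the third if it restricts transit to fast, straight runs, and stay with two if it has no coherent pattern. Give these maps more weight than BIC, which leans towards extra states.
6. Read the transition matrix. If searching is nested, females should rarely move directly between transit and focused search.
7. Tabulate focused, broad and total search beside each two-state estimate. A gap between mothers that closes may reflect search scale rather than effort.
8. Describe both search states as putative foraging until accelerometers or cameras confirm feeding. Broad search may include slow travel or be part of a continuum.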